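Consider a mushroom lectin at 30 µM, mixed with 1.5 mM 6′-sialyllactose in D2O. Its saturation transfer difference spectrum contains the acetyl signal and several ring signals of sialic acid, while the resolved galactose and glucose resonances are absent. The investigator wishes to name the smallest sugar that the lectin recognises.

This spectrum cannot establish that sialic acid is enough. Galactose may provide essential contacts through hydroxyls, which go unseen in D2O, and near protons too overlapped to assign. Even its linkage proton can be silent.

Run two more ligands beside the parent under identical conditions: the methyl α-glycoside of sialic acid and the linkage isomer 3′-sialyllactose. Binding by all three shows that the terminal sugar suffices. Binding by the parent alone means that galactose and its linkage probably matter. Each negative result applies only to the concentration tested.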